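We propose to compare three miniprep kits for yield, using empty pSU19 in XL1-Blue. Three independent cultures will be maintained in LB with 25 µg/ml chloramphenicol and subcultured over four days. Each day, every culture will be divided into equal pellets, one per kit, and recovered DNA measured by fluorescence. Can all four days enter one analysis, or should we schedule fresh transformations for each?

Review: Differences in cell density are the obvious concern, but dividing each culture equally gives every kit the same input.

Combining days also assumes that the plasmid stays the same through repeated growth. Where a construct burdens its host, derivatives that cope better can displace it. With this vector and strain, difficult inserts allow routine chloramphenicol to select IS10 insertions upstream of cat, enlarging the backbone by 1.3 kb, and such constructs are better kept at about 10 µg/ml.

That problem is associated with what has been cloned, however, and this pSU19 carries nothing. The empty vectors remain stable under ordinary selection, so later samples should contain the same molecule as earlier ones. Keep the proposed dose and subcultures, without new transformations. Analyse all four days together, comparing kits within each day's culture and accounting for repeated sampling of the three lines.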